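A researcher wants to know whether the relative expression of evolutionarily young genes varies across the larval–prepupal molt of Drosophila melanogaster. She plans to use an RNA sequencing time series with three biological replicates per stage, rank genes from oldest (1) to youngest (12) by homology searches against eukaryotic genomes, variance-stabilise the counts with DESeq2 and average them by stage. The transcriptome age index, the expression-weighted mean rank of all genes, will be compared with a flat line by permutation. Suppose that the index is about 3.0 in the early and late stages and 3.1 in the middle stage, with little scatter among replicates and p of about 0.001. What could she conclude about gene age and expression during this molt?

Because higher ranks denote younger genes, a rise in the index means that expression weight has shifted towards them. The tight replicates show that the rise is reproducible, and the permutation result shows that a profile this uneven would rarely arise if ages were assigned to genes at random.

A change of 0.1 might look too small to matter. However, the index averages thousands of genes, many of them ancient and steadily expressed, and variance stabilisation compresses expression differences, so small movements are expected. That compression also makes it unlikely that a few very abundant transcripts account for the peak. The size should be reported in index units, since it is not a percentage change in young-gene transcripts.

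She can conclude that the relative expression of evolutionarily young genes, as dated by homology, varies significantly across the larval–prepupal molt. The transcriptome is modestly younger at the middle stage, with older genes carrying relatively more weight before and after it.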